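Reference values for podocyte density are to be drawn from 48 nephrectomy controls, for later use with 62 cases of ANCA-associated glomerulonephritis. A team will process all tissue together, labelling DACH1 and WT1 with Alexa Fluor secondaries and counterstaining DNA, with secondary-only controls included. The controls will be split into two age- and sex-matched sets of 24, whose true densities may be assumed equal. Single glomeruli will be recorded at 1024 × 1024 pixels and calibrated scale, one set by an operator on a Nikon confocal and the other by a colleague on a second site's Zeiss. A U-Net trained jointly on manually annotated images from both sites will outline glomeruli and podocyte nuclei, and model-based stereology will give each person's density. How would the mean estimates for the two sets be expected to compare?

Since the true densities are equal and the tissue is processed together, any systematic gap must arise in imaging or analysis. The main candidate is that the microscopes and operators produce different brightness and noise, changing which nuclei are detected. A 10% density gap would require something like one nucleus in ten being missed at one site, or a substantial shift in outlines. That could happen with a network trained on only one instrument. Here it has learned from annotated images from both, and labelled podocyte nuclei in control tissue are distinct objects whose recognition should tolerate ordinary intensity differences.

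Sampling geometry could also differ, because 1024 × 1024 pixels need not cover the same field or optical thickness. Calibration puts areas in the same physical units, and either system should amply resolve nuclei several micrometres wide. With ordinary confocal settings, differences in optical thickness are small relative to nuclear diameter, leaving a residual effect of roughly a few percent.

The two means should therefore agree closely, within the sampling variation expected for 24 people per set, with no material shift attributable to microscope or operator. Pooling the 48 controls as the reference is reasonable.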